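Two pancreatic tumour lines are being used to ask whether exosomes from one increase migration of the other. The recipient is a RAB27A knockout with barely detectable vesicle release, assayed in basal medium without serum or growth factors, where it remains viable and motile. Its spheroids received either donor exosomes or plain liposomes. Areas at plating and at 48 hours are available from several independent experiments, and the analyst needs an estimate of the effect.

Start with what drives outgrowth. As a rough model, write normalised area as M = f(g + s + x), where g is stimulation from the medium, s comes from the recipient's own exosomes, and x comes from added ones. Assume that f rises and then levels off.

Control wells measure f(g + s), and treated wells measure f(g + s + x). When g + s is large, both may lie on the plateau, and their difference can vanish even for active exosomes. That possibility is the reason for lowering s with GW4869 and testing rescue in ordinary cultures.

Here the recipients scarcely secrete and are assayed without growth factors, so g + s is near zero. The difference becomes f(x) − f(0), which is the effect sought. An inhibitor would have almost nothing to remove, and the direct comparison is appropriate.

Therefore, divide each spheroid's final area by its initial area. Within each experiment, calculate d as the treated mean minus the control mean. For n experiments, report mean(d) ± t × SD(d)/√n, using the t value for n − 1 degrees of freedom. The estimate applies to this recipient in this medium.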